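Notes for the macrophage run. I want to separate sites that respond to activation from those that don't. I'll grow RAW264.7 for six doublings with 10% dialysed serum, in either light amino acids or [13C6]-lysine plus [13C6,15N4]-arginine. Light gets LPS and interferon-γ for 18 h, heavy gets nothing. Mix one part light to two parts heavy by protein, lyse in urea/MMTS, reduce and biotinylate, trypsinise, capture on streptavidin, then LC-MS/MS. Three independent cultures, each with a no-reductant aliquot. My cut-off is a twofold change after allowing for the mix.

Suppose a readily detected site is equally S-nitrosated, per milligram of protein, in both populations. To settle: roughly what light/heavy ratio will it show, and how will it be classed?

SILAC was built on dividing cell lines, and it relies on the cells replacing nearly all their protein and keeping the label in the amino acids supplied. I should check both for these macrophages. RAW264.7 divide readily, and although activation slows them, it comes after labelling and only in the light culture. Six doublings leave at most about 1.6% of the original light protein in the heavy cells, which would move a ratio of 0.50 to only about 0.52.

Keeping the label in place deserves more thought, because macrophages metabolise arginine heavily. Inducible NO synthase will consume it in the activated culture, but that arginine is light, so no heavy label is scrambled there. The resting heavy cells could convert some arginine through ornithine to proline, shifting part of the signal of proline-containing peptides into satellite peaks. If I allow a rough 10–20% loss from the main heavy peak, the ratio becomes 0.56–0.63. To reach my upper cut-off, I would have to lose half the heavy signal. That is unlikely for a typical peptide, though I can look for satellites in proline-rich ones.

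I also wonder whether NO or nitrosothiols from the activated cells could modify heavy proteins after mixing. Urea inactivates the synthase and MMTS blocks free thiols, so prompt lysis leaves little opportunity. Transfer would have to roughly double the heavy signal at this site to change its class, which seems implausible. From then on, both forms share the same reduction, digestion and capture, so those losses cancel.

I therefore expect a raw light/heavy ratio of about 0.5, perhaps slightly higher. Multiplying by two for the mix gives about 1, so the site will be classed as not responding to activation. My twofold boundaries correspond to raw ratios of 0.25 and 1.0, and it sits comfortably between them.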